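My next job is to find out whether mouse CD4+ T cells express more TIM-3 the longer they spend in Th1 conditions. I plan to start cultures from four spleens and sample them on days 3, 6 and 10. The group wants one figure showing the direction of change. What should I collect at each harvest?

My instinct is to stain live cells and plot the intensity, but that only counts protein the antibody can reach. In human CD8+ cells activated through CD3/CD28/CD2 and grown in IL-2, the surface signal drops from day 4 to day 14 even as TIM-3 per actin climbs, and the older cells keep a greater fraction inside. I can't assume mouse Th1 cells do likewise, so this is a risk to check.

That means two aliquots per spleen per harvest. One gets a surface stain, with forward scatter recorded as a size guide. The other goes on an immunoblot at equal cells per lane. Both antibodies must recognize mouse TIM-3. I'll calculate band intensity per cell and per β-actin.

If surface and total per cell agree, flow gives the right direction here. If surface drops while total per cell holds or grows, I'll look for internal protein by confocal microscopy. An increase seen only after dividing by actin comes from the normalization.

I'll seed enough for both aliquots and give surface and total their own panels.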